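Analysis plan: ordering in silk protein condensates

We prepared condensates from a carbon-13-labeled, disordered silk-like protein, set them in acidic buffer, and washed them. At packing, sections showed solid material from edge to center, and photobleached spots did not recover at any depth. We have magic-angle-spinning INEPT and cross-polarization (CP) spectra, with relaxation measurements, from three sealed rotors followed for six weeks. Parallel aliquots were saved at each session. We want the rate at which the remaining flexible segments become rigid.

We will fit the INEPT areas with an ordinary decay to a plateau. That model can fail when droplets retain a liquid interior, because the protein there may tumble faster with age and give stronger, sharper signals even as solid accumulates. Our condensates were already solid to the center at packing. They have no liquid interior in which this could happen, so signal loss can be read as flexible segments losing mobility.

1. We will process every spectrum identically, correct for scan count, and integrate fixed regions that exclude buffer peaks.
2. We will normalize each rotor's areas to its first session. The first CP spectrum represents solid that was already present, so it will not be set to zero.
3. We will fit I(t) = P + (I0 − P) × exp(−kt), where t is time since packing, I0 is the initial area, P is the plateau and k is the apparent ordering rate. We will allow roughly 10% intensity uncertainty between sessions and quote no rate if the total change falls within it.
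4. We will describe CP growth with its own fit. Gains and losses need not balance, since segments with intermediate motion can escape both experiments.
5. We will run the saved aliquots on gels to confirm that the protein stayed intact, because cleavage could release mobile fragments.
6. We will inspect residuals and linewidths as routine checks on the fit. Findings on condensate aging vary among laboratories, so anyone reusing this plan should make these checks on their own material.
7. We will report k, the half-time ln(2)/k, and P/I0 for each rotor, together with their means and ranges. If the signal has not leveled off by week six, we will state that the plateau and rate are poorly constrained.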